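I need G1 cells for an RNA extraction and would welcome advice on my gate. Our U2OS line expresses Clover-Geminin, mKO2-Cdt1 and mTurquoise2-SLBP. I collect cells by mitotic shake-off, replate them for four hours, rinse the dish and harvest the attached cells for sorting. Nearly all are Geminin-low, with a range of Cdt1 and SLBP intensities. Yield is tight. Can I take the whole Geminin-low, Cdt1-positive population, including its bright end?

Taking every Geminin-low, Cdt1-positive cell is the standard G1 gate, and in asynchronous cultures it also admits quiescent or senescent cells, which have had time to build up the highest Cdt1 and SLBP. Your cells, however, were in mitosis four hours earlier. Their brightness cannot reflect a prolonged arrest, and more likely reflects reporter expression level. Go ahead with the whole population. Gate live singlets, set the Cdt1 threshold using parental cells, and collect all Geminin-low, Cdt1-positive events, bright end included. Keep them cold and extract the RNA promptly.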